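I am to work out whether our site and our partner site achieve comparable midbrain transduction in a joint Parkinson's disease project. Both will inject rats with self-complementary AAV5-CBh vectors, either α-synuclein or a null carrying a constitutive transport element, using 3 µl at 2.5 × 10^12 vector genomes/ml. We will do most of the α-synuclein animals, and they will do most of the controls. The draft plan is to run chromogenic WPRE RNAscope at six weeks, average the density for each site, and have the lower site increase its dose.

The uneven allocation matters most. This null gives lower WPRE density than the α-synuclein vector, even at 1.5 times the dose. Our partners would therefore look worse even with identical surgery. I can't count on cell loss to even things out, either. The α-synuclein vector stains more strongly despite costing about 60% of nigral tyrosine hydroxylase-positive neurons, while the null costs almost none.

I also can't dismiss the gap, because its explanation is still a matter of guesswork. The null's RNA might be less abundant, or the preparation might really transduce less well. I need steps that tell those apart.

1. I'll have one laboratory titer both stocks by droplet digital PCR, confirm that replicate dilutions agree, and supply matched aliquots to both sites. That fixes the input, although the staining will still differ.
2. I'll stain both sites' sections together and compare sites only within a vector, null against null and α-synuclein against α-synuclein.
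3. Across vectors, I'll begin with anatomical spread and ask whether signal covers the nigra. On visual inspection, the null's spread follows its dose even when its density doesn't. I'll warn the scorers that it also looks more punctate.
4. Since a poor preparation could pass that check, each site will inject a few rats with each matched stock. We'll compare WPRE signal with tissue vector DNA before degeneration begins. Equal DNA will support equal delivery, though some of those genomes could be inactive.

I'm removing the automatic dose increase from the draft. There is some gliosis with 1.5 times the null dose, and although it isn't clear that this exceeds the matched dose's effect, I won't assume it is harmless.

If null DNA is low, we'll check the lot and the injections at the affected site. If DNA is equal and the null is merely paler, both sites keep their dose and we discard the pooled density comparison.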